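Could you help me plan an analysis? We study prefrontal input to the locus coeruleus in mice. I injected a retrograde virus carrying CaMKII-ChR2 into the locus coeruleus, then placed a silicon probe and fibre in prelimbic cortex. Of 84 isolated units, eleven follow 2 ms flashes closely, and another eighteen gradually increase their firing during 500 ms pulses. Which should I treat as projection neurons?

Use the standard short-latency test, which makes the eleven your candidates.

Slow responses can deserve a tag when you record within the locus coeruleus and only noradrenergic cells carry the opsin, since those cells seem not to excite their neighbours. Even there, reports are mixed and you would need to verify it in your preparation. Your probe, however, is in cortex. Labelled pyramidal cells excite surrounding neurons, and half a second of light gives ample time to recruit cells that project elsewhere.

1. Calculate first-spike latency, jitter and response probability from the 2 ms flashes.
2. Apply fixed cutoffs for prompt, precise and reliable firing, and confirm that locking exceeds chance using light-free baseline windows.
3. Require evoked waveforms to match spontaneous ones, and exclude light artefacts.
4. Keep the eighteen gradual responders out of the projection group.
5. Where an identity is crucial, stimulate the axons in the pons and test for spike collision.

Describe the remaining units as unidentified, because retrograde labelling misses some projection cells.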